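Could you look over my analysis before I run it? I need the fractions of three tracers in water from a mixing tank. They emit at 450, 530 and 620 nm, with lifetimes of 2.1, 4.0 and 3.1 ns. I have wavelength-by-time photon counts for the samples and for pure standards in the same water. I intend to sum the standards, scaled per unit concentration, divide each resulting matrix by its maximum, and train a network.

Go ahead with one scale factor per matrix. That choice causes trouble when spectra nearly coincide, because the network learns tiny spectral differences that real mixtures may not reproduce. In that case you would drop dim channels and scale each remaining decay to equal height. Your peaks, however, are at least 80 nm apart, so color is a strong signal that small distortions will not overwhelm. Equalizing channels would waste it. Generate sums across all compositions, scale the tank samples the same way, and confirm accuracy on a few known blends.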